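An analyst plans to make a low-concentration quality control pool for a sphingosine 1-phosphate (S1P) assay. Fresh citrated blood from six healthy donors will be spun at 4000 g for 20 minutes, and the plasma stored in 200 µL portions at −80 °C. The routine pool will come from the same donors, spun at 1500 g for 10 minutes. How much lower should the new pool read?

The plan expects a harsher version of a working step to deliver more of its benefit. But when little remains to be gained, the added harshness may chiefly do damage. Frozen shrimp digestive gland, for instance, gives up its nuclei on thawing in buffer, and adding detergent can wreck them, probably because they are already exposed.

Here the gain is the removal of S1P-laden platelets, and the vulnerable material is the erythrocyte layer, which possibly releases S1P under compression. The intended low control could end up above the routine one.

It may therefore not read lower at all: 2000 g or more for 20 minutes can slightly increase S1P in citrate plasma. Experience varies among laboratories, so first compare small paired portions and count their platelets. Expect the routine pool to be lower only if its counts confirm removal. If many platelets persist, transfer the plasma off the red cells and spin it at 15,000 g for 10 minutes before freezing. Assign each pool's value by measurement.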